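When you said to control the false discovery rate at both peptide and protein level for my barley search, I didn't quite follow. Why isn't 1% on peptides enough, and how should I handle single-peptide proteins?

Errors accumulate when peptides are assembled into proteins. Correct peptides cluster on the same proteins, while false ones scatter, often adding a new protein each. For example, 20,000 peptides at 1% FDR include about 200 false ones. Among 3,000 proteins, that could make nearly 7% wrong. Set both filters to 1%, applied across the whole experiment.

Keep single-peptide proteins that pass both, but flag them, since a blanket two-peptide rule discards real small or scarce proteins. Report protein groups, because barley's related proteins often share peptides.

If a conclusion rests on one peptide, check that it is unique to that group, has a convincing run of fragment ions and recurs across replicates at a consistent retention time. For a key finding, confirm it against a synthetic peptide.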